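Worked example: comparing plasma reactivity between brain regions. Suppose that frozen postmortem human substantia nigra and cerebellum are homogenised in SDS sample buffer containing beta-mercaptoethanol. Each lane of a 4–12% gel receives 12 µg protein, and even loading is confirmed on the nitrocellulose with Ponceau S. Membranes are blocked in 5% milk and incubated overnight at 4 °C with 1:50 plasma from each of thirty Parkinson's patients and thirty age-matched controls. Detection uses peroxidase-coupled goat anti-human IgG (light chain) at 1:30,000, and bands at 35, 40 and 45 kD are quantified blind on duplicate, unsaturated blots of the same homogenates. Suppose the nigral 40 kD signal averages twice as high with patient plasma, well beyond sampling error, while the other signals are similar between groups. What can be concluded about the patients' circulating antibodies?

In this blot, plasma serves as the primary antibody against denatured, reduced brain proteins. Because every plasma meets the same homogenates at equal loading, differences in band intensity reflect how much plasma antibody binds.

The secondary could also detect the brain donors' own IgG from residual blood. Reduction, however, separates IgG into heavy chains of about 50 kD and light chains of about 25 kD, and this secondary recognises the latter, well below the measured bands. Any tissue-derived signal would also be the same for both groups, so it could not generate a twofold difference.

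The patients therefore have, on average, greater circulating antibody reactivity against a nigral antigen of about 40 kD. The similar signals at 35 and 45 kD and in cerebellum show that the increase is selective for that band and, of the two regions tested, for substantia nigra. It could reflect more antibody or tighter binding. The antigen's identity, and whether these antibodies contribute to the disease or follow from it, are separate questions.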